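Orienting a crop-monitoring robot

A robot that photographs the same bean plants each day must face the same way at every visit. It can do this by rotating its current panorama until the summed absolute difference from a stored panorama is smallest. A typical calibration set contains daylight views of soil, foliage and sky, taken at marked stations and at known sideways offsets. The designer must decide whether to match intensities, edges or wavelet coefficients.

The choice depends heavily on how the intensity baseline is prepared. Bright sky against dark leaves produces very large differences, which probably make the match follow the outlines of nearby plants. Those outlines move most when the robot parks off its mark. Edges and wavelet details reduce uniform sky to zero, so a comparison with raw greyscale mixes the value of their features with the value of losing the sky. At 1°/px, removing sky alone can move pixels from near the bottom to a tie with edges, above wavelets.

1. Convert the panoramas to greyscale and choose a sky threshold from the intensity histogram. View the mask to ensure that it spares sunlit soil.
2. Set the sky to zero in stored and current images, keeping every other value. Zero is not an optimised choice, so confirm that it reduces sky-to-terrain contrast. Treat this as the main baseline and list raw greyscale alongside.
3. Evaluate all candidates at 0.5, 1, 2 and 4°/px. Begin wavelets with first-level vertical Haar detail magnitudes, and try horizontal details in coarse images.
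4. Find the offset at which 10% of stations give heading errors above 22.5°. Check the order with other error limits.
5. Repeat with 5° and 10° of pitch and roll, and with an obstruction.

Accept an encoding as better than intensities only when it beats the baseline from step 2. With a level camera, expect wavelets to lead only at high resolution, where distant vegetation yields strong fine-scale coefficients. Downsampling hands the weight back to nearby objects. Summing coefficient magnitudes down each column shows which objects count.

Wavelets may cope best with strong pitch. Adjusted pixels tend to tolerate roll but suffer from obstruction, while edges tolerate obstruction but can collapse under slight pitch at coarse resolution. These tendencies come from limited simulation, so remeasure them for your crop, dark skies and complete routes.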